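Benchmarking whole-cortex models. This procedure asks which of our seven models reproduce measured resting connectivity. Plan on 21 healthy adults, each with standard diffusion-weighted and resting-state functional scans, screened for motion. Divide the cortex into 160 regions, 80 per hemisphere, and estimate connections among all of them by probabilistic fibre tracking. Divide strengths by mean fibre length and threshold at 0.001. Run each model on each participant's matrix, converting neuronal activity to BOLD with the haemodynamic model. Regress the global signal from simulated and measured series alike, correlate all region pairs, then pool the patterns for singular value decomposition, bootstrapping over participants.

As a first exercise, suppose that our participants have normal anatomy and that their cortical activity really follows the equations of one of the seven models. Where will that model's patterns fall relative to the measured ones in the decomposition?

The matrix spans both hemispheres, so it depends on tracking fibres through the corpus callosum. Those bound for lateral cortex cross other large bundles and are often lost, and length scaling and thresholding penalise them further. Yet correlations between mirror-image regions are among the strongest in resting data.

These pairs make up only 80 of 12,720 values, but their links also coordinate whole bilateral networks, and 6,400 pairs span the midline. Nor does the error cancel: real activity runs on the complete anatomy, while only the simulation runs on the depleted copy. Global signal regression cannot restore the missing coupling.

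Even the correct model's patterns will therefore fall apart from the measured ones. They may share a leading component, but should separate along a dimension weighted towards interhemispheric connectivity. Bootstrapping will make that gap look reliable, because every participant carries the same bias.

Before rejecting any model, repeat the simulation and comparison within single hemispheres, and again with mirror-image connections added, to see how much of the gap closes.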